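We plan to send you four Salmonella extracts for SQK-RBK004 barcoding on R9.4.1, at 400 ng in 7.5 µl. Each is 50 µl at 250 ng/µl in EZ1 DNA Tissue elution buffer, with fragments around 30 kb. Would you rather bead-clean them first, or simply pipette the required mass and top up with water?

An extract going straight into an enzyme reaction can bring along enough foreign material to hinder it. Enzymes that detect an algal sugar polymer, for instance, can fail in concentrated culture medium, possibly blocked by other polymers.

Such interference depends on the dose. EZ1 buffer reportedly inhibits rapid barcoding above 2 µl, perhaps through azide, so with dilute extracts we cap the volume and accept as little as about 125 ng. At your concentration, though, the full 400 ng occupies only 1.6 µl, which is within the limit.

We'll therefore pipette directly, combining 1.6 µl of each extract with 5.9 µl of nuclease-free water. Please send them as they are, with no bead cleanup.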